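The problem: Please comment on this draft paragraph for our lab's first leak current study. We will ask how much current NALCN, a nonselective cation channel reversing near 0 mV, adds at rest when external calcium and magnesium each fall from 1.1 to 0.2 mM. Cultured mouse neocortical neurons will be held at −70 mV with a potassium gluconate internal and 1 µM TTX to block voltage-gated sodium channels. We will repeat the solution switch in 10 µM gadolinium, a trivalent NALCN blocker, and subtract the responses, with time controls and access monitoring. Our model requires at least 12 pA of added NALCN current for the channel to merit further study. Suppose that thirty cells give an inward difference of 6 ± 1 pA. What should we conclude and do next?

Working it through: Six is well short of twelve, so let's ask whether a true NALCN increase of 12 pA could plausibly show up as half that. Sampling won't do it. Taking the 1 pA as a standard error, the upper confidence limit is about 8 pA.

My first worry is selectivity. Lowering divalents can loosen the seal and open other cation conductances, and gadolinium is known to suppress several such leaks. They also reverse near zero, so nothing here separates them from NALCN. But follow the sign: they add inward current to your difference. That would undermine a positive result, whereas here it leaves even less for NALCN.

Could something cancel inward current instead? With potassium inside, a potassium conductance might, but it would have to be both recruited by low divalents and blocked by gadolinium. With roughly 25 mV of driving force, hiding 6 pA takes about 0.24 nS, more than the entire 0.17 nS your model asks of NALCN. Still, that is a tiny fraction of a neuron's potassium conductance, so could your switch meet both conditions? Divalents screen negative surface charge, and lowering them makes voltage-gated channels behave as though the cell had depolarized. TTX removes only the sodium channels' share. Gadolinium binds surface charge strongly and blocks many channels, so it could well suppress an outward response too. That response would survive your subtraction, and 12 pA inward against 6 pA outward would give exactly your result, however many cells you added. I can't say this has happened, but 6 pA is a net current and sets no upper limit on NALCN.

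Voltage can separate the two, because hyperpolarizing should shrink such an outward current while increasing NALCN's driving force. So keep NALCN under study and repeat the same subtraction, still in TTX, with steps from −100 to −50 mV. A straight line extrapolating to zero near 0 mV would vindicate your 6 pA. Reversal well below that would indicate masking, in which case estimate NALCN at rest as 0.7 times the difference at −100 mV.

Check that current divided by driving force levels off at the most negative steps. Treat the scaled value as rough when comparing it with 12 pA, since it assumes that all the current is NALCN and that its conductance is constant, and could err either way.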